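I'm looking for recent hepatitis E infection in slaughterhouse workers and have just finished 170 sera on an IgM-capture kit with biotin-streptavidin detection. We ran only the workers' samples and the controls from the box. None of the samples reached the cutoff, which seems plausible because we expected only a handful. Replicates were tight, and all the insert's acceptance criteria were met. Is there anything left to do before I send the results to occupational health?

Yes. You still need evidence that these plates could detect hepatitis E IgM. Your positive and cutoff controls might be biotinylated IgM, which links the capture antibody straight to streptavidin-enzyme. Such controls look normal with useless antigen or detection antibody. Tight replicates and low expected prevalence cannot help, because a failed plate also gives consistently low readings.

Hold the report and obtain serum confirmed elsewhere as hepatitis E IgM-positive, preferably one that is weak but dependable. First try your lot on 8 to 10 characterized sera, from negative through strongly positive. If it performs properly, repeat the workers' samples with the weak positive and a known negative in every run. Report a negative only when that run's independent positive reads positive. That rule matters more than anything else here.

If the known positives are missed, tell the manufacturer and move the samples to another validated assay or a reference laboratory.

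I can't say whether your kit has this design. To find out, test its controls with and without antigen and detection antibody. A surrogate will give signal both ways.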